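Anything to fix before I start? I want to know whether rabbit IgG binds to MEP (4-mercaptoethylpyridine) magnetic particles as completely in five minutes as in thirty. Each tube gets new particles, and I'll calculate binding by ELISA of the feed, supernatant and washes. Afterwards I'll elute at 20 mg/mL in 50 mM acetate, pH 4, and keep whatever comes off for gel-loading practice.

Best answer: Your last step pairs a heavy suspension with one dose of weak eluent, a combination that can strand protein on the solid. With MEP, release may be below 20%, and moving to 0.5 M acetate can beat lowering the pH, though the product is less pure. Not all labs see this, so test it whenever a result depends on elution yield.

Yours doesn't. To distort your comparison, retained antibody would have to affect a measured sample or carry over into another tube. You collect every measured sample before adding acetate, and never reuse particles. Even very poor release leaves both binding figures untouched, so go ahead with the buffer you have.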